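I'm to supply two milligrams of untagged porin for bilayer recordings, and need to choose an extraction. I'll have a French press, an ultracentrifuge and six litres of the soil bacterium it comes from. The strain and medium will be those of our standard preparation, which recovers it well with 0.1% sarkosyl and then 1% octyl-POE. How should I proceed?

That recipe treats the membranes with one detergent before extracting with another, which makes me pause. A preliminary wash can leave a protein hard to dissolve, for unknown reasons, and success in one host doesn't vouch for another. A foreign porin made in E. coli can stay in the pellet after sarkosyl, looking misfolded, although it extracts from untreated membranes.

But I'd only be gambling if the pairing of protein, host and method were untried. Mine is the very pairing in which recovery is known to be good.

So I'll follow the standard preparation: collect membranes, dissolve the inner membrane with 0.1% sarkosyl, spin, extract the pellet with 1% octyl-POE, and purify from that supernatant.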